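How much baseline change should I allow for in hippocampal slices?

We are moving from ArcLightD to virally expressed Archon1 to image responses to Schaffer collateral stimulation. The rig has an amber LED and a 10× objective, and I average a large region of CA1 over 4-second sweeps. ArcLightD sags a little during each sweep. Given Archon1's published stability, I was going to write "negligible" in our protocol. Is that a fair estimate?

Allow for several percent per sweep, possibly about double your ArcLightD sag. Archon1's stability was established in individual cells under intense red laser light, and borrowing that figure can leave your estimate about ten times too low. Your LED excites the protein weakly, and your CA1 average collects everything else that glows. Fading autofluorescence is a plausible, though unproven, source of the decline.

This expectation rests on little data, so get your own number. In each field, run 4-second sweeps with the stimulator off and the LED at its usual setting. From the unfiltered trace, compute 100 × (F_start − F_end) / F_start, and note the resting brightness and the counts lost. An unlabeled slice viewed through the same filters will show how much background contributes.

To correct your responses, subtract the unstimulated trace and divide by resting fluorescence. Confirm that this also flattens a separate unstimulated sweep. Archon1 may still give you larger responses than ArcLightD, but its drift can exceed those responses, so assess the two properties separately.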